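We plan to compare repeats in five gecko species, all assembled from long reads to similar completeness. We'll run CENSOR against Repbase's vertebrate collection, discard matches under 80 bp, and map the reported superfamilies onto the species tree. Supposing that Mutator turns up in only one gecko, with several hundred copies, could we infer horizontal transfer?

Gaps in the other four genomes would be most people's first worry, but your assemblies are comparably complete. Consider instead what "present" means when identity is looked up in a catalogue. A single misfiled entry can make a whole category appear wherever that entry has matches.

An unrelated repeat confined to one gecko could match an entry called Mutator, giving you an apparent invasion. Transfer does produce patchy distributions, and I can't say which explanation would hold in geckos. However, vertebrate Mutator labels have lacked protein evidence, so a false presence is a serious possibility.

Establish membership from the transposase before counting copies or explaining their origin. Take every consensus behind those hits, translate it in six frames, and see whether the catalytic DDE residues and neighbouring blocks align with independently trusted Mutator proteins. Put doubtful but alignable candidates in a maximum-likelihood tree that includes hAT and P elements. Also search all five assemblies by tBLASTn, with one transposase per known Mutator clade, and validate those hits likewise. Pursue transfer only if something passes. Otherwise, report "none confirmed".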